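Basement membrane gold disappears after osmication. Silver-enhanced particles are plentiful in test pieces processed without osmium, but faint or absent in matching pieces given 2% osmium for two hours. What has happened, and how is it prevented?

The osmium has almost certainly stripped the silver. Osmium tetroxide oxidizes metallic silver, and 2% for two hours can erode the shells until only the barely visible gold cores remain. Your unosmicated pieces show that labeling and enhancement both worked.

The simplest fix is gentler osmication. After enhancement, rinse thoroughly in deionized water, use 0.5% osmium for 15 to 20 minutes on ice in the dark, then wash and dehydrate promptly. Keep chloride out of these steps, including PBS and buffers adjusted with hydrochloric acid, because it promotes silver loss. Small pieces help the brief treatment penetrate evenly.

If particles still fade, or you need stronger osmication, there are three good options:

- Gold enhancement in place of silver is the most dependable, because deposited gold resists osmium. I would choose it if membrane contrast matters. Run a fresh time series, since growth rate and background differ.
- Gold toning protects the silver and lets you keep your present kit. A usual starting point is 0.05% gold chloride for about 10 minutes at 4 °C after enhancement, with thorough water rinses on both sides. It can make particles less regular.
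- Omitting osmium already works in your hands and may be enough for basement membrane. Tannic acid followed by uranyl acetate gives useful matrix contrast, although cell membranes will be less distinct.

For the next run, split one labeled, enhanced batch between no osmium, 0.1% for 30 minutes and 0.5% for 15 minutes. Keep everything else identical, particularly any en bloc uranyl acetate, which can also erode silver. Compare particle size and number before counterstaining, and take the strongest treatment that preserves the counts. Image soon after cutting, because silver can continue to fade in osmicated sections.

The existing osmicated blocks remain useful for morphology. Enhancing their sections again on nickel grids may reveal surviving gold cores and is worth one attempt, but I would not use the recovered labeling for quantification.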